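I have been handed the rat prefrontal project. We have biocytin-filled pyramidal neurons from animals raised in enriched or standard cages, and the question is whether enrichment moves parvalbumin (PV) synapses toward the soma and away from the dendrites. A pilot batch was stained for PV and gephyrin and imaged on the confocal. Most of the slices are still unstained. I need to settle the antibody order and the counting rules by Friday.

What I accept as a synapse will matter most. In mouse neocortex, gephyrin fails to show at something like a fifth to a third of PV synapses on somata, against a tenth on dendrites. Calling those missed fractions s and d, I would be measuring the true soma/dendrite ratio multiplied by (1 − s)/(1 − d). I would also favor large boutons, and any effect of housing on gephyrin could look like synapses moving. Those figures rest on thin evidence and may differ in rats, so I cannot borrow them as a correction.

My plan is as follows.

1. I will stain the remaining filled cells for PV, synapsin and GABA-A receptor α1. Touch alone would admit boutons that synapse on neighbors.
2. I will count a PV bouton if it contacts the fill, contains synapsin, and faces a receptor punctum on that cell's surface in 3D. My initial maximum gap will be 0.15 µm between edges.
3. I will derive size and intensity cutoffs from background, then see whether the housing comparison survives stricter and looser settings.
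4. If there is room for gephyrin, I will log it only as an attribute of accepted synapses.
5. I will displace the receptor channel and rescore to estimate accidental appositions.
6. I will arrange correlative electron microscopy on a subset to identify synapses without relying on α1, and find what fraction my rule catches on somata and, separately, on dendrites. I cannot assume α1 is complete, and I will try γ2 if subunit composition varies.
7. I will subtract false positives from each compartment's count and divide by its own detection rate.
8. I will tabulate all contacts and receptor-confirmed contacts by cell and compartment. If enrichment affects only one tally, marker coverage may be responsible.

Friday's order is therefore synapsin and α1.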